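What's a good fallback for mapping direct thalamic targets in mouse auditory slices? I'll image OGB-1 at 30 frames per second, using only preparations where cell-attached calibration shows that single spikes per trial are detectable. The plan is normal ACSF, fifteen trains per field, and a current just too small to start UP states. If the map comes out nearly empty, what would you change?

Best answer: Many would blame dye sensitivity, but your calibration covers that.

Notice instead that you're adjusting the input by watching one effect and then scoring a different one. If the second takes a harder push, it will seem not to exist. In malaria parasites, a drug dose that lets detergent release one cytosolic protein can leave another in the pellet, falsely suggesting that it sits in an organelle. Nobody knows why they differ.

You're watching bursts and scoring direct spikes, so an empty map could simply mean underdriven cells. From the little evidence available, UP states in these slices often appear at currents too low for short-latency spiking, so dodging them costs you your targets.

Turn the current up until four pulses at 40 Hz reliably trigger UP states. Mapping now would overcount, so wash in ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, minus phosphate and sulfate. Check that layer 5 bursts have stopped and the early field potential hasn't changed, then run your fifteen trains in that solution at the same current.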